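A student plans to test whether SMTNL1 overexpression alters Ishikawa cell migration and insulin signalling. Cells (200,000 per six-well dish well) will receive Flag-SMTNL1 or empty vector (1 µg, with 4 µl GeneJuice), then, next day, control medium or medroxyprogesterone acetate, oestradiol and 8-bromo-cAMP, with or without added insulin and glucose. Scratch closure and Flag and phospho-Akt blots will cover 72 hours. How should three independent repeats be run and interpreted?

Transfection toxicity could slow closure and alter phospho-Akt, but these are ordinary doses, and empty-vector cells receive identical DNA and reagent amounts. SMTNL1 itself would have to sicken the cells appreciably, which nothing here suggests, so the comparison is sound.

Run all eight conditions together on three separate passages. Scratch equally confluent monolayers, image fixed positions at 0, 24, 48 and 72 hours, confirm Flag expression, and normalise phospho-Akt to total Akt. Average technical replicates, then test construct, hormone and insulin/glucose effects and their interactions, blocking by repeat (n = 3). Read consistent differences from matched empty vector as effects of SMTNL1 overexpression on wound closure (migration plus proliferation) and Akt signalling.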